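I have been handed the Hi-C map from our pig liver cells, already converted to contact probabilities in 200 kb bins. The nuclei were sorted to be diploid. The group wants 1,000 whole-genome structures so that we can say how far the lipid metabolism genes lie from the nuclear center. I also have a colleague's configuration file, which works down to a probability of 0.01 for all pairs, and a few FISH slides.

What will actually set a gene's depth in these models? Much of it comes from contacts with other chromosomes. Each is rare, but there are so many that together they hold the territories in place. The inherited 0.01 would throw most of them out, and 0.008 would still lose too many.

I will give interchromosomal pairs their own final cutoff of 0.002. Since a contact occupies about S × p structures, that means just two of my 1,000. It feels uncomfortably close to the sampling limit, but I need their combined effect.

I will bring contacts in from strongest to weakest, alternating assignment to structures with coordinate optimization until each stage converges. Then I will repeat the run independently. If radial profiles or A/B segregation move more between the last cutoffs than between runs, my answer still depends on the cutoff. Few violations won't reassure me, because an omitted contact cannot be violated.

Support for 0.002 is limited to idealized simulation, and our map contains ligation noise. I will keep the FISH out of the fit and check the positions against it.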